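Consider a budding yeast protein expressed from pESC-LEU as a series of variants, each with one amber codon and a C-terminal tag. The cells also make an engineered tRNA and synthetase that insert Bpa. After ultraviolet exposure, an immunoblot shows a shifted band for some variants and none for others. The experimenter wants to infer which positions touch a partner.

A shifted band requires three successive events, so approximately:

Signal ∝ (amount of protein containing Bpa) × (fraction with a partner within reach) × (probability of photoreaction).

Only the second factor answers the question. Reading a blank lane as no contact assumes that the other two are adequate.

The first factor, however, depends on the vector. A leucine tRNA gene begins 463 nucleotides upstream of the LEU2 start codon in pESC-LEU and reportedly lowers Bpa incorporation sharply. Because every variant shares the backbone, true contacts throughout the series can fall below detection. The mechanism is unknown, but if leucine is inserted at amber codons, even full-length protein could be unable to cross-link.

It follows that the backbone should be corrected once, before mutagenesis. Verify that HpaI and SfoI cut only in the tRNA gene, excise the segment between them, and religate the blunt ends. Confirm the junction sequence and growth without leucine, then rebuild the variants. Inspect other LEU2 vectors for the same gene.

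The loss has no established size, so estimate it by comparing one variant on both backbones, with and without Bpa.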